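If the chelator TPEN stops a process and zinc restores it, you might conclude that the process needs zinc. But TPEN removes copper too, and adding zinc occupies the chelator and prevents both actions. You could be studying copper all along.

Now take mice with neurons engineered to be silenced by ivermectin. A high dose keeps them awake, so the neurons seem to promote sleep, but that dose also wakes mice without the engineered channel. In each case, the reagent reaches the outcome by two routes, and we count only one.

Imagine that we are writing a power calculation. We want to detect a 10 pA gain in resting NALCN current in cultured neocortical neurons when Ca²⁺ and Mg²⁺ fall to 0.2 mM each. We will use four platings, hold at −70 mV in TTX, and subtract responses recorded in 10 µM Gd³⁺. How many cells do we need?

Notice that our effect size is again defined by a reagent, and will include all its actions. For TPEN or ivermectin, read Gd³⁺. For zinc or the silenced neurons, read NALCN. The second route is probably an outward current that low divalents recruit and Gd³⁺ blocks. My earlier examples created false credit, but this current opposes NALCN and hides it. A large sample would put tight error bars around the wrong value, and we might exclude a gain that is really there.

So change the measurement before counting cells. Run a pilot with the same subtraction at 10 mV intervals from −100 to −50 mV. Take the difference at −100 mV, where contamination appears slight, multiply by 0.7 for driving force, and base the sample size on that quantity's variation across cells and platings. Even then, claim no upper bound. We have assumed that NALCN is ohmic, and if it loses conductance with hyperpolarization, as it can in cell lines, our rough estimate will be low.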